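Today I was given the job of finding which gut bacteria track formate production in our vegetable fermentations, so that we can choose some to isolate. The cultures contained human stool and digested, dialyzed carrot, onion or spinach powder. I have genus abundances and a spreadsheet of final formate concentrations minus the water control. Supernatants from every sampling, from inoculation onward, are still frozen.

I should assay each vessel's inoculation sample before running any correlations. Formate can survive dialysis, so the spreadsheet's excess might hide a decline, and I could end up isolating bacteria that merely favor a formate-rich vegetable. Evidence for such carryover is limited, but these samples will show whether we have it.

I will calculate final minus initial formate for each vessel, subtract the water control's change, and correlate abundances with that net value. Every vegetable gets its own baseline. The intermediate samples will help reveal any formate made and then consumed.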